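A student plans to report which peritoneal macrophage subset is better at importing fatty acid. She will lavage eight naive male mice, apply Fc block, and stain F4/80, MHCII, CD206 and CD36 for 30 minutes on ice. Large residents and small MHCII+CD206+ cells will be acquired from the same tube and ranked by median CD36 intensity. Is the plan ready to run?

Uneven antibody pipetting need not concern her, since both subsets share a tube.

The weak point is that a still picture of one compartment must speak for a continuing process. What is present there reflects delivery minus withdrawal, so a busy site may look nearly empty. The immune receptor CD16a offers a precedent: a drug that prevents its shedding can still leave less on immune cells within tumours, probably because production and internalisation shift too.

Her antibody reaches only the outer membrane, and chilling halts exchange with the interior. The small cells probably keep more of their receptor out of reach, and she would reproducibly name the residents as the better importers.

The plan therefore needs changing. Although dimmer for CD36, MHCII+CD206+ cells take up more BODIPY C16, in agreement with their CPT1A, mitochondrial potential and Cd36/Pparg transcripts. She should incubate a million cells in 200 µl RPMI containing 0.5 mM BSA and 5 µM BODIPY C16 for 20 minutes at 37 °C, wash twice cold, stain and acquire immediately. If she also reports CD36, she should give each subset's background-subtracted ratio of warmed to cold staining, expecting MHCII-high cells to exceed one after those 20 minutes.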